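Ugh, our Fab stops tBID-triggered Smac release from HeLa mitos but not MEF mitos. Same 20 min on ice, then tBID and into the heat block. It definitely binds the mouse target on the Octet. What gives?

Most likely the Fab hasn't occupied enough mouse target before tBID arrives. An Octet signal can hide slower or weaker binding, and a little unblocked BAK or BAX can be enough to release Smac. The heat block comes too late, because binding then races against irreversible release.

I'd work through these in order:

- Binding may be too slow on ice or too weak. Preincubate for 30 to 45 minutes at 30 °C before adding tBID, and raise the Fab concentration if the block is partial. Compare human and mouse Octet rates too, since fast dissociation calls for more Fab rather than more time.
- The MEF mitos may be more sensitive to tBID. Titrate it on each prep and use the lowest dose giving about 80% release.
- Another effector may bypass the block. If your target is BAK, mitochondria-associated BAX could do this, which Bax knockout MEFs would reveal.
- The epitope may be hidden in the membrane. Pellet and wash Fab-treated mitos after the warm preincubation, then blot for Fab, ideally alongside a target knockout.

The quickest test is ice versus 30 °C on both preps, at your usual and tenfold higher Fab concentrations, with submaximal tBID. Include an irrelevant Fab and equally warmed no-tBID tubes with and without Fab, since warming can make mitos leaky, and blot both pellets and supernatants.

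If the Fab binds the mitos but still won't block, express the human target in the corresponding knockout MEFs.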